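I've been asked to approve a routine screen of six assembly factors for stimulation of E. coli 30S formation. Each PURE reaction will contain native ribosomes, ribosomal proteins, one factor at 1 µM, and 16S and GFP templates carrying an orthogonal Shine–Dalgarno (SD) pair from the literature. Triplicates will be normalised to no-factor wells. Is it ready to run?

These ratios assume that a busy bystander contributes nothing, on someone else's evidence. Any contribution common to numerator and denominator pulls a fold change towards one. Here, native ribosomes making GFP could bury the gain from a useful factor, and I'd discard it.

It needs one preliminary run. Published SDs are silent in some labs and leak at about 10% of normal expression in others. I'll compare our reporter with a normal-SD version in our own mix, using native ribosomes and omitting the 16S template.

If it's quiet, we start. Otherwise I'll try complementing both the standard strong SD and the 16S anti-SD, which can lower leak to background, near 2%. Orthogonality need only hold one way, so the new subunits' reading of other messages won't disqualify it. I'll approve that replacement once a retest shows low native output and much higher output from matched subunits.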